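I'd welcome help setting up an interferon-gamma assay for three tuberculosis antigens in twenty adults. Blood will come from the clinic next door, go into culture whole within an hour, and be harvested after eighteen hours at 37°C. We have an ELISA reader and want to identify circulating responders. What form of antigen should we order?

Transport damage needn't worry you with the clinic so close.

You will, though, be incubating a stimulus with active enzymes, and mixtures left together keep reacting. The protein partners SpyCatcher and SpyTag can even continue bonding in stored, boiled samples, inflating their apparent coupling.

In whole blood, peptides can fail over a week, probably because they are degraded while multiplying cells still need them. Results vary by lab, so a week-long protocol would call for checking against protein. Your harvest leaves out that long wait, since existing effector cells respond within hours.

Order ordinary overlapping 15-mer pools, which work well overnight. Add them once, include medium and mitogen controls, collect plasma at eighteen hours, and subtract each donor's background.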